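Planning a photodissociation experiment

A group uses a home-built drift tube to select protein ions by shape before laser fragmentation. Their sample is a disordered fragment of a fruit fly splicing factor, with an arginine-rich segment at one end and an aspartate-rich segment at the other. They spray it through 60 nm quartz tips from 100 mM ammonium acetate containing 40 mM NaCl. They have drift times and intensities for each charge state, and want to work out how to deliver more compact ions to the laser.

Electrosprayed ions retain a memory of their solution conformations, whichever analyser measures them. Extended chains tend to emerge with higher charge and larger collision cross section (CCS). The choice of solution follows from this.

First, map the sequence charges. Opposite charges Q₁ and Q₂ separated by r attract with an energy approximately proportional to (Q₁Q₂/r)exp(−r/λ). In water at room temperature, the screening length is λ ≈ 0.304/√I nm, with I in mol/L.

Second, calculate the ionic strength, I = ½Σcᵢzᵢ², over all ion concentrations cᵢ and charges zᵢ. Ammonium acetate counts because it screens before it evaporates. Here I is 0.14 M and λ is about 0.8 nm. At 0.020 M, λ exceeds 2 nm, so the segments attract over greater distances.

It follows that the group should omit NaCl and start near 20 mM ammonium acetate, solubility permitting. Keeping sodium to tighten the ions fails because adducts do little to reverse expansion in solution. The formula ignores chemical identity, so alternatives such as Tris or phosphate need separate tests.

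Third, measure every charge state with fixed tip size and gentle source conditions. If state k has intensity Sₖ and a unit-area distribution pₖ(CCS), the whole population is

P(CCS) = Σₖ Sₖpₖ(CCS) / Σₖ Sₖ.

The weights capture transfer between states, which any single pₖ misses. Compare the mean and compact fraction of P across replicates, then select an intense, low-charge ion with compact measured mobility.

Finally, test the premise. CCS should vary little with adduct count within a state, and a folded control of similar mass should not expand. Slower NMR diffusion with salt, or coarse-grained simulations, can support the direction.

Experimental support is limited to one disordered protein. Folded proteins, self-repelling chains and specific metal binders may behave oppositely. Because the ions are kinetically trapped, P reports relative shifts and cannot give exact solution structures.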